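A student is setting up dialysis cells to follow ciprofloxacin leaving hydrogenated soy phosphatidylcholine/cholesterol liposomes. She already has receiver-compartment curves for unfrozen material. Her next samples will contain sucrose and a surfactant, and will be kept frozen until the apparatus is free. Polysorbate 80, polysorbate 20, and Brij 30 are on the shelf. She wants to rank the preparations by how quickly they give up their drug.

**Can she use all three surfactants?**

She should drop polysorbate 80, which clumps the lipid during freeze-thaw despite sucrose. Polysorbate 20 and Brij 30 are suitable with about 4:1 sucrose to lipid by weight. The difference is unexplained and the evidence sparse, so she should test-freeze each mixture, checking for deposits or increasing haze at thawing and thirty minutes later.

**Does more drug in the receiver mean faster release?**

It need not, because the receiver also collects drug that was free from the outset, and that burst is mainly what these surfactants increase. Dialysis delays its appearance, making it resemble gradual release. She should rapidly separate free drug from parallel samples at zero and thirty minutes, then enter those percentages into 100 × (R30 − R0)/(100 − R0).

**How should that value compare with unfrozen material?**

It should be around half as large, even with a compatible surfactant. Freezing crystallizes ciprofloxacin inside the vesicles, leaving less in solution to drive release. An unfrozen control will check this in her medium.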